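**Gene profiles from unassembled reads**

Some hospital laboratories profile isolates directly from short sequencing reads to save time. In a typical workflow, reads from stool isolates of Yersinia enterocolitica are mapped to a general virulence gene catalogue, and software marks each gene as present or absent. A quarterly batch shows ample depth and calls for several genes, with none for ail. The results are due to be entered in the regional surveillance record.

These calls arise when enough reads align closely to a catalogue entry, so an entry from another species can leave a real gene uncalled. Assembly searches share this dependence: ABRicate with VFDB at 80% identity and 60% coverage can miss ail in every Y. enterocolitica carrier while recognising other virulence genes and Y. pseudotuberculosis ail. Mappers differ in tolerance, so test yours on reads from a known Y. enterocolitica carrier, keeping all settings fixed. If ail goes uncalled, disregard the negatives. Before recording absence, assemble and annotate the isolates, checking candidates against same-species ail.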